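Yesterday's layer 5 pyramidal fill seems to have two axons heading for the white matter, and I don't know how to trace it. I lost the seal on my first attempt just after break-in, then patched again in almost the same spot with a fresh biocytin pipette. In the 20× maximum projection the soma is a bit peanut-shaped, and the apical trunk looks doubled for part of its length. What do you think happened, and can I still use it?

You almost certainly filled two neighboring cells. Even a brief break-in can deliver enough biocytin to label a neuron, and your second pipette probably patched its neighbor. That explains the peanut shape, doubled trunk and two axons.

To confirm, take a confocal stack at 60× or 63× with 0.3 to 0.5 µm steps, keeping the somata unsaturated. Inspect single planes and side views, since maximum projections merge overlapping cells. Look for two nuclei or a cleft, with one apical trunk and one axon leaving each body.

- If the cells separate cleanly, trace them individually, starting at each soma and flagging ambiguous crossings. The brighter one is probably your recorded cell, but check against any pipette images before linking morphology to physiology.
- If the arbors can't be untangled, exclude them from single-cell morphometry. You can still report location and shared features, but don't halve the combined length.
- If there really is one soma, check whether the second axon is an early collateral or a basal dendrite, which would taper and bear spines.

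The second recording remains usable if it meets your normal quality criteria. Next time you lose a cell after break-in, move a few hundred micrometers away or take a fresh slice.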